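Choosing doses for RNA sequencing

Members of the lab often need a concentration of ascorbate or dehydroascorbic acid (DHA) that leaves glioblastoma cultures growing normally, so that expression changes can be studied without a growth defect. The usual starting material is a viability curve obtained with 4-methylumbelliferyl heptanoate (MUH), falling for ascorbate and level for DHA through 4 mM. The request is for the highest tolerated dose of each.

1. Treat the level DHA curve as unconfirmed. MUH measures esterase activity and can look normal when cell mass is down by up to about half. Choosing 4 mM from it could mean sequencing an inhibited culture.
2. Repeat the series on separate 24-hour and 48-hour plates, because the deficit can become clearer later.
3. Read MUH, wash with cold PBS, and fix the same wells in 10% trichloroacetic acid (30 minutes, 4 °C). Sharing wells excludes seeding differences between assays.
4. Rinse with water, dry, and apply 0.4% sulforhodamine B (SRB) in 1% acetic acid for 20 minutes. Rinse in 1% acetic acid, dry, dissolve in 10 mM Tris base and record A520 − A620. This measures protein independently of esterases.
5. Convert each readout to 100 × (treated − blank) / (untreated − blank), and count sister wells to confirm that less protein means fewer cells.
6. Select the highest dose at which SRB and counts remain near control. Evidence for the mismatch is limited, so check every line. Agreement for ascorbate does not carry over to DHA.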